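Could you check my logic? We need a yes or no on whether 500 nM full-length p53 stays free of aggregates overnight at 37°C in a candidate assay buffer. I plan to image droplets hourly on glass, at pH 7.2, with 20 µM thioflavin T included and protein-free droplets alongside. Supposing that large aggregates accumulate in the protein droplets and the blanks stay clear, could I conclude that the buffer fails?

I paused over the fact that your detector is also an ingredient of the reaction. Anything that binds a material as it forms may change how much forms. For dilute p53, the direction is known: 10 to 20 µM thioflavin T inhibits aggregation, possibly by attaching to intermediates, whereas 1 µM shows particles without significant disturbance. Your counts may well be low, which would matter if you wanted a rate, or wanted to approve a buffer because its fields looked empty.

But you are asking about a positive result, and inhibition cannot supply one. If aggregates accumulate despite a dye that suppresses them, having missed some leaves the answer unchanged.

Go ahead as written. If you see that result, reject the buffer, with no need to repeat the run at another dye concentration.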